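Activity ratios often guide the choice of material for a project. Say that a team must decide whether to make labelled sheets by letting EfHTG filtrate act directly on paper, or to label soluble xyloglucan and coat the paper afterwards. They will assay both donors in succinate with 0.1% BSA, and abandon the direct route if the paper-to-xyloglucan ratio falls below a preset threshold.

That rule could discard a workable route. Percent-level BSA greatly increases EfHTG activity on paper while scarcely altering it on xyloglucan, so the ratio depends on the buffer.

Before deciding, assay one batch on both donors at 0.1% and 3% (w/v) BSA. Use triplicates and identical paper, and subtract heat-inactivated blanks. If paper activity rises, adopt the higher level for both donors and for the proposed labelling process. Judge the direct route against the threshold at that level, and state the BSA concentration alongside the ratio.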